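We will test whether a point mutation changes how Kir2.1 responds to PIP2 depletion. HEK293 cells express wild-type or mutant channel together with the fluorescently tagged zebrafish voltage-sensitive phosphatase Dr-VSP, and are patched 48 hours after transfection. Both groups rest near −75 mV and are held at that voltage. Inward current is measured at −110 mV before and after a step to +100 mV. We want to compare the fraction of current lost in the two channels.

Normalise each cell to its own starting current and compare the fractional losses as usual. That approach can mislead when a phosphatase is active throughout expression. Rapamycin-recruited Pseudojanin is such an enzyme, and it can nearly abolish a sensitive current before induction. Findings on that differ between labs, so anyone using it should check uninduced current density against a dead-enzyme control. Here the enzyme is switched on by strong depolarisation, and the cells rest, are held and are tested far below its activating range. The starting current is therefore a valid reference.

1. Select cells by fluorescence, aiming for 10–25 per channel. Apply the same seal and series-resistance criteria to both groups.
2. Begin two minutes after break-in, so that dialysis is comparable. Average several measurements at −110 mV to obtain the starting current.
3. Apply the step to +100 mV for the same duration in every cell. Measure current at −110 mV again after a short, fixed delay, before appreciable PIP2 resynthesis.
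4. Return to the holding potential and follow recovery with brief test pulses. Recovery supports reversible lipid depletion as the cause of the decline.
5. Apply barium at the end and subtract the remaining current from both measurements to remove leak.
6. Calculate fractional inhibition = 1 − (current after / current before) for each cell.
7. Run the same timed protocol with catalytically dead Dr-VSP, to measure any change caused by the voltage step or by rundown.
8. Compare mean inhibition between mutant and wild type, taking their respective controls into account. Show individual cells and report the difference with a confidence interval.

Greater inhibition in the mutant will be read as greater sensitivity to PIP2 depletion. This would be consistent with lower apparent affinity, although the experiment does not measure binding.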